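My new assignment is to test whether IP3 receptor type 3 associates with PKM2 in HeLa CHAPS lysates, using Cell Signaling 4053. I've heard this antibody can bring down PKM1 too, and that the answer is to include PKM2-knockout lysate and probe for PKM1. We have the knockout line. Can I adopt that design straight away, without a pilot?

Yes. These are the very antibody, cells and detergent in which PKM1 and IP3 receptors are known to come down without PKM2. Neither a clean Western nor an empty IgG lane reveals that, and the knockout pulldown does.

I'll use 1 mg of wild-type or knockout lysate in 1 mL per tube, rotating overnight at 4 °C with beads carrying 0.6 µg of antibody or IgG. Eluates will run beside 10 µg inputs, and I'll probe for the receptor, PKM2 and PKM1, with the isoforms on duplicate membranes. I'll also compare PKM1 between inputs, since an increase in the knockout may exaggerate its capture.

The design doesn't guarantee an assignment. To name PKM2, I need the receptor gone from the knockout eluate but still in its input. With this antibody I should be ready for it to persist above IgG, which would leave the isoform unresolved without excluding PKM2. A different antibody would then be worth trying, once validated by knockout IP.

I'm putting all four tubes into the first experiment.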